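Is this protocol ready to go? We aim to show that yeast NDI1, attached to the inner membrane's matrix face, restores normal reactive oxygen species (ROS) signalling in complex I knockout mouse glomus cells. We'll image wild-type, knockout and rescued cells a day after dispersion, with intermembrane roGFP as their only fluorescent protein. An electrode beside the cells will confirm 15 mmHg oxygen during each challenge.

Best answer: Air leaking through the tubing is the usual worry, but your electrode takes care of that.

What catches my eye is that you've swapped the enzyme and kept the old observation point. When a diffusible signal reaches a detector, it carries no record of its origin, so a stand-in can look faithful while generating it elsewhere.

Your rescued cells should regain their intermembrane rise, and you'd declare their signalling normal. However, NDI1 also changes the hypoxic fall in matrix ROS into a rise. It probably leaks electrons inward when ubiquinone becomes too reduced, and your probe may be seeing the overflow of peroxide.

Before running, add matrix-targeted roGFP in separate cells of all three genotypes. If you can afford just one probe, choose that one, since it samples the compartment NDI1 faces. Track background-subtracted F400/F484 from baseline through recovery, then test responsiveness with 0.1 mM hydrogen peroxide. If the matrix ratio climbs reversibly only with NDI1, describe the result as rescue with altered ROS compartmentalisation.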